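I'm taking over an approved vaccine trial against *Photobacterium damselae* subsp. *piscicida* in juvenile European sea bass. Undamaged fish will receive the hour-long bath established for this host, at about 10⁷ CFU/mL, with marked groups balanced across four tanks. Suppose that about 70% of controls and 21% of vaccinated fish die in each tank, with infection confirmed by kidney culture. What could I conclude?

An agent applied to an intact surface makes me cautious, because targets that it never reaches look protected. Yellowtail kingfish dipped for two minutes mostly survive even this concentration, with no steady dose response, probably because skin and mucus keep the bacterium out. A 1–2 mm tail cut under anesthesia makes their mortality dose-dependent.

But that failure requires an exposure too slight to infect the host concerned. Hour-long baths do infect other species, and mine is the established one for sea bass, as 70% control mortality would bear out. I'll leave the fish uncut and use the ordinary calculation. Relative percent survival would be 100 × (1 − 21/70), and I would report 70% protection against death in this immersion challenge.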